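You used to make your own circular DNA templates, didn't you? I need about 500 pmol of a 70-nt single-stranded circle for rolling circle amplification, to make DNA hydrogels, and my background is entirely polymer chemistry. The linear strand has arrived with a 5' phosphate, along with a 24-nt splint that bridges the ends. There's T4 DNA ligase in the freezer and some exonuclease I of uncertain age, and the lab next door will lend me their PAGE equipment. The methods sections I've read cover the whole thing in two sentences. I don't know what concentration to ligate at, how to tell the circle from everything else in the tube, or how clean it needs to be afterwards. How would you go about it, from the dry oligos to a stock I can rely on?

I haven't made them myself, but I'd ligate dilute to favor circles over chains. Dissolve both oligos to 100 µM in TE. Allowing for losses, mix 2 nmol strand and 3 nmol splint in 4 mL fresh ligase buffer containing ATP. Heat to 90 °C, cool slowly, add 4,000 cohesive-end units of ligase, and leave overnight at 16 °C. Heat-inactivate and ethanol precipitate.

Run samples on 12% urea PAGE beside linear strand, staining with SYBR Gold. The circle usually runs slower and survives exonucleases I plus III. Test your old enzyme on linear strand first.

For hydrogels, digestion and an oligo cleanup column usually suffice. Gel-purify if larger circles are prominent. Quantify by A260, freeze aliquots, and add fresh splint as your amplification primer.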